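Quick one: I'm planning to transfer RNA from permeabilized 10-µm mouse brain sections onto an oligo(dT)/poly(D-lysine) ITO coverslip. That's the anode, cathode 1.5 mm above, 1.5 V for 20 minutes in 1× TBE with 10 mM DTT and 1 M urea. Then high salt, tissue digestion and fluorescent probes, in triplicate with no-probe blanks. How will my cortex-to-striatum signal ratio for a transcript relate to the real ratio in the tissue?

My first thought is that the capture surface is also the anode, so water oxidation could acidify the very place where the RNA has to land. How much acid would that take? The phosphate backbone stays negative until roughly pH 1 to 2, although protonation of the bases would start to reduce the net charge around pH 4. The applied 1.5 V is only just above water's 1.23 V thermodynamic threshold, and ITO needs a substantial overpotential to evolve oxygen, so the current should be small, even with some DTT oxidation.

As a rough estimate, a generous 100 µA per square centimetre for 20 minutes makes about 1.2 µmol of protons per square centimetre. The 150 µL above that area holds about 13 µmol of Tris, plus borate, and buffer diffuses about a millimetre in that time. I'd expect a modest local pH dip, far short of neutralizing RNA. Poly(D-lysine) would stay positive, and both regions share the same electrode anyway.

Next I wonder whether the two regions release RNA equally well. Striatum contains myelinated fibre bundles, which may permeabilize differently from cortex. But a 10-µm section is only about one cell thick, with many cells cut open, and the RNA has only micrometres to travel. Digestion then removes the tissue, along with most regional differences in probe access and autofluorescence. A small bias could matter for a subtle difference, but I see no reason to expect one that would erase or reverse a clear contrast. Capture will be incomplete, but losses shared by both regions cancel for the same transcript.

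So I expect your blank-subtracted cortex-to-striatum ratio to approximate the real ratio, even though absolute signals will undercount the RNA. Compare regions within each section, and read the result as transcript per unit tissue area, unless you also normalize to cell counts.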